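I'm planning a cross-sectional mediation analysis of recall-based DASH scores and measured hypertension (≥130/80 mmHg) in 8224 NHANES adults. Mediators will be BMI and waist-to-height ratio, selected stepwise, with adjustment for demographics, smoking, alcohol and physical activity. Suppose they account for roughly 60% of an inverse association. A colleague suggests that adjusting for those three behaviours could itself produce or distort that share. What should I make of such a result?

I would read it as showing that body size statistically accounts for roughly 60% of the inverse association between DASH score and hypertension, among adults otherwise similar on your covariates. That is plausible, and adjusting for the three behaviours is no good reason to doubt it.

For your colleague's suggestion to change the answer, those behaviours would have to be substantially caused by diet or obesity, so that adjustment removed part of the pathway or introduced collider bias. Mostly they act as confounders. People who eat well tend to smoke less and exercise more, while smoking, drinking and activity also bear on weight and blood pressure. Mediation analysis requires you to control such influences. Leaving out activity, for example, would credit diet with some of the leanness and lower blood pressure that belong to exercise.

Obesity can reduce activity, so a little overadjustment is possible. However, self-reported activity is only modestly correlated with BMI, and adjusting for it is very unlikely to manufacture a large indirect path. That path rests on higher DASH scores going with lower adiposity, and on the strong relationship between adiposity and blood pressure. The percentage may move when the behaviours are added, but that is expected when confounding is removed. Keep them in both the mediator and outcome models, and show the demographics-only estimate alongside if your colleague wants to see the difference.

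Report the total, direct and indirect associations with confidence intervals that respect the survey design. The interval around 60% may be wide even with 8224 people, because it is a ratio with a modest association as its denominator. Treat BMI and waist-to-height ratio as a joint measure of adiposity, since they overlap heavily. As everything was measured at one time, describe the finding as consistent with adiposity mediating much of the association, without claiming to have established the causal sequence.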